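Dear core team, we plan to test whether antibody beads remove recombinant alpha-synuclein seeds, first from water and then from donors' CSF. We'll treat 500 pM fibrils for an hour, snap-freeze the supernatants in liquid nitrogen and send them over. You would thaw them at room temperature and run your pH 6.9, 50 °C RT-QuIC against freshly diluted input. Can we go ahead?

Your treated and input samples differ by two steps, the beads and the shipping. With a kinetic readout, any step that makes the remaining material more active can conceal how much was removed.

Freezing can do just that to these fibrils in water, probably by creating extra growing ends. Lags shorten after one cycle, more after five, and most at low concentrations, which is where successful depletion would put you. Residual seed would be overestimated, and you might discard a good antibody. Since seeds in CSF show no obvious freezing response, you might also conclude that the beads work better there.

Please do the water incubations here on the day, preparing input, treated samples and standards from one single-use aliquot of concentrate, with no freezing after dilution. For the second stage, calibrate in seed-negative CSF. Its own effect ranges from acceleration to strong inhibition between laboratories, so send fluid from several donors for us to spike equally alongside water. We'll book a longer run, and report quantities across donors as approximate.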